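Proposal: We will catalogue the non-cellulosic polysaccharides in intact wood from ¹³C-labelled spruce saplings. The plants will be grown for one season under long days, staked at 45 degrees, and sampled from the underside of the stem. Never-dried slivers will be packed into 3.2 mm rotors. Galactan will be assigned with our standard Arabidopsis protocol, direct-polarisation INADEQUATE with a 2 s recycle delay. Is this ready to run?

Review: The protocol picks out a component by its motion, and is being moved to a material where that motion hasn't been established. A polymer that moves freely in one matrix can be pinned in another. Its signals then broaden and fade from such a spectrum, however much is present.

The underside of a leaning conifer forms compression wood. In young pine, the galactan of this tissue is relatively rigid and disordered even when never dried, and INADEQUATE assigns only fragments, with either direct or cross polarisation (CP). I suspect the same of spruce, though the evidence comes from one pine species. If so, the catalogue would underplay a major polymer.

Please first compare a 1D CP spectrum with direct-polarisation spectra at 2 s and 20 s delays. Sharp galactan signals favoured at 2 s would justify the plan as written. If the carbohydrate signals stay broad, record CP proton-driven spin diffusion spectra with 30 ms mixing, treating the underside and the galactan-poor opposite wood identically. Take slices at galactose C4, using 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Subtract opposite from compression wood, initially matching cellulose at 89 ppm, and accept only peaks whose positions survive changes in that scaling.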